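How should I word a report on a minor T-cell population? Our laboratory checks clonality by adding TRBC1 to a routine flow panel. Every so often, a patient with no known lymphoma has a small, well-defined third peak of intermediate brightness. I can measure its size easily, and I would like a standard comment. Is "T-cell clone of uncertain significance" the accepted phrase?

That phrase requires demonstrated restriction, which your third peak does not provide. With TRBC1 alone, dim peaks are a frequent artefact, including in people without malignancy. Use this instead: "Dim TRBC1 staining is seen in X% of lymphocytes. It may be artefactual and neither establishes nor excludes a clone." To settle the matter, gate the αβ population on other markers and stain both TRBC1 and TRBC2 in one tube. Among 200 or more events, over 85% of either isoform indicates restriction. Vβ or TCR rearrangement testing can substitute when clinically justified.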